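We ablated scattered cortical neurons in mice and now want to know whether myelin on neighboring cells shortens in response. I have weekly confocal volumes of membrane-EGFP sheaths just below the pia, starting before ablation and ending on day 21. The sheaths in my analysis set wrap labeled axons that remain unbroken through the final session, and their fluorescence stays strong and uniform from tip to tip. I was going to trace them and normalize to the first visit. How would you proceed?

The sheaths you are measuring have kept their axons, even though other neurons were ablated. That decides the approach. It is after losing an axon that a sheath can develop faint bridges between bright remnants, which confocal imaging may show as breaks and two-photon imaging is better placed to detect. Your superficial, uniformly fluorescent sheaths have no such stretches to overlook, so your confocal plan is sound.

Start with sheaths lying nearly flat in the imaging plane, and save their pre-ablation outlines. Register each weekly volume to the first using surrounding landmarks. Follow each sheath along its full course on a projection of roughly eight slices, then verify its endpoints in single planes. Divide that week's length by the starting length and multiply by 100.

Plot these percentages over time, treating sheaths from one mouse as related observations. Sham-treated animals, if you have them, will show how much change is ordinary over three weeks. Any reproducible retraction can be read at face value.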